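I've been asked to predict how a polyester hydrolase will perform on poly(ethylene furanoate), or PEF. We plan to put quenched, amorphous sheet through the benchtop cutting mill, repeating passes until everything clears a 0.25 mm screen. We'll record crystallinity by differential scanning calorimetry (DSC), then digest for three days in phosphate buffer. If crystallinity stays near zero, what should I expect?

My first thought is rapid digestion, but those repeated passes put a lot of work into a glass, and our only test afterwards looks for crystals. A solid can stay entirely disordered while some of its chains become much less free to move. An enzyme could feel that difference even though the test reports none.

I know this can happen in PEF's relative, PET. Grinding, probably by frictional heating, converts its mobile amorphous fraction to a less degradable rigid amorphous fraction without necessarily adding crystals. I can't assume that PEF follows suit, or say by how much. If it does, our yields will be low, and I'll be attributing to PEF a resistance that we gave it.

So I won't make a prediction until I've compared both amorphous fractions with the unmilled sheet. I'll take triplicate first-heating scans of each, since melting would erase the mill's effects, and measure how tall the heat-capacity step is at the glass transition. Dividing by the value for fully amorphous PEF gives the mobile fraction, and the remaining noncrystalline material is rigid. If the powder's step has shrunk beyond measurement uncertainty at unchanged crystallinity, I'll reject it, mill nitrogen-frozen sheet under continued cooling, and repeat the comparison.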